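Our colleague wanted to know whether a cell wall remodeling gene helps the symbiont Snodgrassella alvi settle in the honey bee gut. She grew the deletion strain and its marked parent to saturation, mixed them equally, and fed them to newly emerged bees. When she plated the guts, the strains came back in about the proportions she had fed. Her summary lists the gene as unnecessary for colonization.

That conclusion is premature. Wall mutants can look normal at saturation yet be misshapen while growing, so a saturated dose can conceal a large defect. Growth in the bee may not reveal it, because the harshest stresses may come first. She should repeat the competition with both strains exponential and, alongside, both stationary, at matched viable doses. For each bee, she should divide the recovered mutant-to-parent ratio by the plated input ratio, then compare the logs between groups. Evidence for masking is narrow, and this would test whether it occurs in bees.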